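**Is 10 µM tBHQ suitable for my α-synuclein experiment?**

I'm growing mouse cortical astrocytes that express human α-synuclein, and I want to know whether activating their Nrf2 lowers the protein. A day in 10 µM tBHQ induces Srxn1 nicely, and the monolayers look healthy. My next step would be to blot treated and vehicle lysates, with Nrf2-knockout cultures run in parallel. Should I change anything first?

**Best answer**

An Nrf2 activator can impose oxidative stress of its own, and cortical neurons are poorly defended against it. In those cells, even after de-repression, tBHQ can induce targets without lowering α-synuclein, so people compare Jun induction at matched activation and usually move to nanomolar CDDO-TFEA.

You have astrocytes, though. They express Nrf2 without help and do lower α-synuclein with 10 µM tBHQ, so run your blots as planned. Normalise to total protein, compare with vehicle across independent preparations, and check that any decrease vanishes in the knockout.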